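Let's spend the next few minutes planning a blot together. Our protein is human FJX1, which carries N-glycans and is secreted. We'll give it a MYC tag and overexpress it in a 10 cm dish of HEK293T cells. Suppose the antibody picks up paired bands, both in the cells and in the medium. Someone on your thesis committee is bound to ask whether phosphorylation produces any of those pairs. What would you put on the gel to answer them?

A hasty answer would dismiss phosphorylation on evidence that cannot exclude it. You try phosphatase, and a pair remains. You try PNGase F, and it remains again, so you propose cleavage or O-glycosylation. But in this system, one FJX1 doublet survives each treatment and collapses into one band when it gets both. That happens in lysate and in medium.

Would a positive control have saved you? No, because a phosphatase that works on a control substrate has not been shown to work on FJX1.

So here is the procedure. First, collect the medium at about 48 hours, spin it clear, and lyse the cells. Second, split each sample into four tubes. One gets no enzyme, one gets Antarctic phosphatase, one gets PNGase F, and one gets both. That fourth tube is the one I most want you to remember. Third, digest by the supplier's protocols, taking the glycans off first. Keep denaturation and buffers the same throughout, and include protease inhibitors. Fourth, blot the tubes in neighbouring lanes, choosing a gel that separates the smaller forms left after deglycosylation.

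Fifth, trace each pair across the lanes, looking hardest at PNGase F alone beside both enzymes. A pair that merges only with both points to phosphorylation, although migration is an indirect readout. Do this pair by pair, because another FJX1 doublet needs only PNGase F to merge. Cleavage and O-glycans come next for any pair that outlasts every digest.

Why should it take both? That is unsettled. The glycans may mask the phosphatase's effect, or the denaturation and buffers used for PNGase F may allow it to work. The combined digest is useful either way.

For your committee, then, run eight sample lanes, four of lysate and four of medium, with each double digest directly beside its PNGase F lane.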